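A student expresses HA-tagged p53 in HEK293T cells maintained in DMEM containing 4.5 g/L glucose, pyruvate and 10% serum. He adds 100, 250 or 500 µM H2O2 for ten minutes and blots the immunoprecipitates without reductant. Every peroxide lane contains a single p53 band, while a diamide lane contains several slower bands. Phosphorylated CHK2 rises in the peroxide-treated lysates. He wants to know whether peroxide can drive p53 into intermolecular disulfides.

An upper band records the balance between making and removing a bond. Let f be the fraction of p53 in complexes, a the rate constant for oxidation at a given peroxide level, and b that for reduction. In a simple model, df/dt = a(1 − f) − bf, so f tends toward a/(a + b). As the bolus is consumed, a falls and complexes disappear.

An empty lane can therefore mean either that a is tiny or that b is large. CHK2 shows that peroxide arrived, and diamide shows that complexes are detectable, but neither separates these possibilities.

Reduction depends on thioredoxin and glutathione, which draw on NADPH made from glucose. This suggests lowering b through the culture medium. Low-glucose growth can indeed raise peroxide-induced p53 complexes from nearly invisible to about the diamide level. Treating high-glucose cells in PBS removes external scavengers such as pyruvate, yet does not recover the bands. The student must change how the cells are grown.

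1. Culture them beforehand in 1 g/L glucose DMEM with 10% fetal bovine serum and 2 mM glutamine. No adaptation period is established, so compare one night with several days.
2. Carry 4.5 g/L cultures alongside, and leave dishes untreated in both media to detect oxidation from glucose limitation itself.
3. Repeat the peroxide series with each culture in its own medium, sampling early. Include 200 µM diamide for 15 minutes, since its complexes largely resolve within an hour.
4. Trap free thiols with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, and put 100 mM iodoacetamide in the lysis buffer.
5. Immunoprecipitate and split each sample. Discrete heavy bands that return to monomer with reductant indicate disulfides.
6. If peroxide remains negative, recheck CHK2, then sustain a with glucose oxidase or lower b with auranofin.

The NADPH explanation has not been tested directly, and the glucose effect has only limited blot support. His paired cultures provide the check, and he should report each result with its glucose concentration.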